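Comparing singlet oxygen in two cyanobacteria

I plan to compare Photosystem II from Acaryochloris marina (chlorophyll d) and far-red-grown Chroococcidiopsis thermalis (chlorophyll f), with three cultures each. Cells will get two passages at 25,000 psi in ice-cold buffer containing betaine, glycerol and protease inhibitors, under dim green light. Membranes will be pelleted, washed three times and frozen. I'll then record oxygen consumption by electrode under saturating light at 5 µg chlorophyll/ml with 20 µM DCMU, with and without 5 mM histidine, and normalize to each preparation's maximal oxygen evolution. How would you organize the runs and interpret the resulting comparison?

The electrode sees net oxygen loss, so my singlet oxygen signal is the extra light-dependent uptake when histidine traps it. DCMU suppresses oxygen evolution, and subtracting the histidine-free rate removes respiration and most other oxygen reduction. Without singlet oxygen, the paired slopes should match.

Histidine cannot identify the sensitiser, so I wonder about chlorophyll freed during breakage. To create a species difference, uncoupled pigment would have to rival Photosystem II as a source, preferentially in one preparation. Cold, dim, protected disruption normally leaves chlorophyll protein-bound, and three washes remove soluble pigments such as phycobiliproteins. Washing would not remove all chlorophyll lodged in lipid, but nothing here suggests much is released. I would regard it as an unlikely explanation for a large difference.

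Inactive centres could also inflate the ratio by lowering oxygen evolution. A spurious twofold difference would require roughly half the centres to fail selectively in one species, which is unlikely with this handling and should show as poor activity and variable fluorescence.

I would go ahead, alternating species and histidine order, using fresh, once-thawed aliquots at one temperature, and recording dark baselines followed by initial illuminated slopes. I would confirm light saturation for each species and measure maximal evolution without DCMU, using the same acceptors. For each culture, I would divide histidine-dependent uptake by that maximum, with suppression by azide as a useful confirmation. A consistently higher ratio indicates more singlet oxygen per unit of active Photosystem II capacity under these conditions, most plausibly through more triplet-forming charge recombination.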